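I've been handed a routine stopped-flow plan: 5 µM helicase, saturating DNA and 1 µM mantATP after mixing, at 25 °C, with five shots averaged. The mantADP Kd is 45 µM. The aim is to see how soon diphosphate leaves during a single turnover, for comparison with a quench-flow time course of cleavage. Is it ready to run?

One fluorescence signal will cover several events, and events that push a signal in opposite directions can hide each other. Here only about 5/(5 + 45), a tenth, of the product will stay bound, and the rest will lose its enhancement. If I were hunting a small rise from a conformational change, that drop could erase it. I'd then want a diphosphate Kd well below the enzyme concentration, and labeled ATPγS to order the change and cleavage.

But that problem requires release to be an unwanted contribution, and release is what I've been asked to watch. Weak product binding should give me a clear fall, whereas a tightly held product would take my signal away.

I'll keep mantATP and run the plan as written, average the five shots, fit the falling phase, and compare its rate with cleavage.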